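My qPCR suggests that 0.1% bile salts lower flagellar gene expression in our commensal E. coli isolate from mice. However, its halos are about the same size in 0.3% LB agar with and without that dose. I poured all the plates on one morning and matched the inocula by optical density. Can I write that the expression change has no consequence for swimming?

That sentence could dismiss a real loss of motility. Your dose of bile can make 0.3% agar softer, allowing poorer swimmers to spread as far as the controls. Support for this softening comes from a single preparation and gives no dependable magnitude, so you cannot correct the diameters afterwards.

The most informative experiment is to record videos of cells grown and held in broth with or without bile. Count the fraction moving and divide each path length by its travel time. A fall in either measure would reveal what the plates missed.

To repair the plate comparison, prepare bile gels with 0.30%, 0.35%, 0.40% and 0.45% agar. At incubation temperature, find the uninoculated gel in which a small bead sinks as far as it does in plain 0.30% agar over the same interval. Assay that concentration and its neighbours in both media, since equally firm gels can have different pores.

Pre-growing cells in bile, washing gently and comparing them promptly with untreated cells on plain plates also avoids softening. However, equal halos could simply mean that the effect wore off.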